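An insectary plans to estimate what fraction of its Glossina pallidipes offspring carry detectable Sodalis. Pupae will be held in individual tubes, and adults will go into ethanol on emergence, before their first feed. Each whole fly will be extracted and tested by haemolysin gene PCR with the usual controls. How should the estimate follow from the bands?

Begin with the routes by which microbial DNA gets into a fly extract. It may belong to organisms the fly already harbours, or it may have arrived in a recent meal. Let p be the fraction of flies with detectable resident organisms, and let m be the chance that any other fly tests positive from a meal. The expected positive fraction is then p + (1 − p)m.

The second term matters when wild tsetse are screened for trypanosomes. An infected meal can register in the abdomen for up to eight days or so, against about a day in the head, which is the reason for extracting the head and proboscis in those surveys.

These adults will be preserved before they ever feed, so m is zero and the expression reduces to p. Sodalis passes from mother to offspring, and its presence at emergence is what the insectary wants to measure. Extract the whole flies as planned. With k positives among n valid tests, report k/n, with a binomial confidence interval, as the fraction carrying detectable Sodalis.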